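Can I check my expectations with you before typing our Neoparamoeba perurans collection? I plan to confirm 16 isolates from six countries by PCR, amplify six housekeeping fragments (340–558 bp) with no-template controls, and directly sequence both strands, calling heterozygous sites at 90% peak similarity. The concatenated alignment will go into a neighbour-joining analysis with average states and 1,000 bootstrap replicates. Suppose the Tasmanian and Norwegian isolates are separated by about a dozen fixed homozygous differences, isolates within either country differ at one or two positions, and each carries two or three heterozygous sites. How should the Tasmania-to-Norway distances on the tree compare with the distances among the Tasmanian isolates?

I'll begin with the scale. Six fragments should give roughly 2,700 aligned bases, so a dozen fixed differences is about 0.44% divergence, while one or two differences is about 0.04–0.07%.

I wonder whether the heterozygous sites could close that gap. A 90% peak similarity threshold is strict, and a true heterozygote with uneven peaks could be called homozygous in one isolate but not another. Averaging states also assigns fractional differences, typically half a difference between a heterozygote and either corresponding homozygote. But with two or three such sites per isolate, a pair has at most six, contributing roughly three differences. Even if I added all of that within Tasmania and none between countries, I would get about five against twelve. Coding could rearrange close neighbours, but it leaves the fixed homozygous differences untouched.

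Could sequencing errors produce those fixed differences? They would have to recur at a dozen positions, on both strands, and follow country of origin, which I don't find plausible. Direct sequencing also averages out most polymerase errors.

So I expect Tasmania-to-Norway distances to be clearly larger, roughly six to twelve times those among Tasmanian isolates, or somewhat less if heterozygous sites add to both. The two countries should form separate tight clusters joined by a comparatively long branch with high bootstrap support, while branching within Tasmania will be poorly resolved.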